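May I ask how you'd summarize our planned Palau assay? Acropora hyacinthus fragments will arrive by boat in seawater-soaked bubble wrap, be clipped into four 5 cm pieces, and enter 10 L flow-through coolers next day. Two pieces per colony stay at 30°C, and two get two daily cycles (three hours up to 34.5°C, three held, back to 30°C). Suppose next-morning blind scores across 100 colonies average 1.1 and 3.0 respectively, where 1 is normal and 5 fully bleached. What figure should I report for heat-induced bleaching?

Each colony supplies both heated and control pieces, so the natural measure is the difference within each colony. I'd ask whether the boat ride and clipping caused some of the bleaching, given the short recovery. But the controls went through all of that too, and they average 1.1 on a scale that starts at 1. Handling alone therefore caused almost no visible damage, and subtracting the controls removes what little there was.

I'd average the two heated pieces and the two controls for each colony, take the difference, and calculate a 95% confidence interval from those 100 differences. The colony is your replicate. I'd also keep the result in score units, because steps on a visual scale don't represent equal losses of pigment or symbionts.

Report heat-induced bleaching as a mean increase of 1.9 points on the five-point scale, from 1.1 in controls to 3.0 in heated fragments, scored the morning after two cycles to 34.5°C.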